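An effect that decays or reverses looks smaller the longer its measurement is postponed.

In yeast, silenced DNA shuts out an introduced polymerase very effectively for a couple of hours. With sustained exposure it leaks, possibly through momentary openings, and a late assay greatly undervalues the barrier.

In laboratory digestion of lipid formulations, much of a drug can leave the aqueous phase within minutes and partly return within an hour, possibly after a temporary shortfall in solubilising capacity. Though their mechanisms differ, both systems give answers that depend on the clock.

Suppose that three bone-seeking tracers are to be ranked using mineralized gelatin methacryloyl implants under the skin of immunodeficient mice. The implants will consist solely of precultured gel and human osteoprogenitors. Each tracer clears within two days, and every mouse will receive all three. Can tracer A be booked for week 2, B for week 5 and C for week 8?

This schedule treats a living preparation as a constant standard. The mineral is the counterpart of the yeast's weakening barrier, and each session, like each digestion sample, may catch a different state. Unlike the drug concentration, mineral should not be expected to recover. Tracer C could rank last merely because it has nothing left to bind.

Although the supporting evidence is sparse, such implants without an osteoinductive factor show mineral in weeks 1–3 and can resorb it after about week 5. Fit all three sessions into weeks 1–3, rotate tracer order among mice, and measure mineral by CT at each visit. If the bookings must span eight weeks, add BMP-2 at implantation, and still rotate the order, since bone will be forming.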